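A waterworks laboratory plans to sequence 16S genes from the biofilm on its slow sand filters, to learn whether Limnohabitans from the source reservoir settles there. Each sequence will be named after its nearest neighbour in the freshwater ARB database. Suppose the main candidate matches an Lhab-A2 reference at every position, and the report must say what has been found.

Does this match demonstrate Limnohabitans?

It does not. In one version of that database, Lhab-A2 spans LimD, within Limnohabitans, and GKS16, a Polaromonas relative. Either can match perfectly.

How could the laboratory find the genus?

A workable approach is to realign the candidate together with the tribe's references and named Limnohabitans, Polaromonas, Rhodoferax and Curvibacter, then check which lineage it joins in a bootstrapped tree. Weak support leaves it undecided.

What should the report say?

It should say Comamonadaceae, tribe Lhab-A2, changing to Limnohabitans only upon a well-supported placement with LimD.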